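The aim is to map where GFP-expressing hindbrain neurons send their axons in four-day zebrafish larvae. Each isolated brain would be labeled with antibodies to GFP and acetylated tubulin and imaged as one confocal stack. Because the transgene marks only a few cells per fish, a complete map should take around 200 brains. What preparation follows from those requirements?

Try freeing the brains together with trichloroacetic acid (TCA) and collagenase. Each stack needs one brain, so dissection labor grows with every fish, whereas one digestion treats many. Digested larvae can collapse, leaving whole brains in which both antibodies reveal axons.

Larvae required equal 200 divided by the usable fraction, which is unknown. Estimate it on ten anesthetized spares: give them 2% TCA in PBS/1% Triton X-100 overnight at 4°C, washes, 10–20 minutes in 1 mg/mL collagenase in PBS, further washes and gentle swirling. If staining matches hand-dissected siblings and the required number is affordable, process that many. If not, use forceps.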